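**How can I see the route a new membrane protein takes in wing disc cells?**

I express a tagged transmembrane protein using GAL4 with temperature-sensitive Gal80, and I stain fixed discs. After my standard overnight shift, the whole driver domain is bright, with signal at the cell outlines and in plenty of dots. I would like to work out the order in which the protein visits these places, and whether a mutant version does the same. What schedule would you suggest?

**Best answer**

The customary schedule starts at six to eight hours, on the assumption that earlier discs are empty. That can overestimate the wait threefold or more, and leaves you looking at protein of mixed ages.

With tagged Notch, two hours of induction can be enough to light up lone cells surrounded by unstained ones. The protein has not yet left the ER, so you can use that moment to begin a pulse-chase in individual cells, with no clones needed.

1. Rear the larvae at 18 °C, with wild-type and mutant constructs inserted at the same site.
2. Give them two hours at 29 °C. Fix one batch straight away and move the others back to 18 °C.
3. Hunt through the driver domain at high power, setting background from the non-expressing side. This step matters most, because a few positive cells are easy to dismiss. Collect stacks from top to bottom, since the early dots surround the nucleus.
4. If labelled cells run together, induce for less time. If there are none, induce for longer.
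5. Fix further batches after one, two and four hours in the cool, and co-stain. For Notch, expect Calnexin-positive ER at the start, Golgin84-positive Golgi at one hour, and the entire apical membrane at two, where an endogenously tagged copy is a useful reference. By four hours, look also for Rab5 or Rab7 endosomes and overlap with a DNA stain.
6. Make sure the compartments fill in that order before comparing genotypes.

Don't worry if Notch shows no subapical honeycomb, which takes around 14 hours of induction. Nuclear signal from an intracellular tag suggests cleavage, but target genes may still look silent.

The evidence is qualitative and confined to Notch with hh-GAL4 in this tissue, so pilot the timing for your protein, driver and Gal80ts dose. You can detect gross defects this way, but you cannot rule out small rate differences.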